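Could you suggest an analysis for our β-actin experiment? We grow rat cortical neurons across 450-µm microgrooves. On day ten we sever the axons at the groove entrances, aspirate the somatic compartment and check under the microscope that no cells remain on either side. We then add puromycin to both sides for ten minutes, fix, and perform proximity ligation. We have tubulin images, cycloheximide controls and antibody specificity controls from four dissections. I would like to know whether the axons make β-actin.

A standard comparison against your cycloheximide controls will answer this. Adding puromycin to both sides causes ambiguity in intact neurons, where material tagged in the soma may reach distal axons within minutes. You removed the somata before the pulse, so that source was absent. You have no need for additional chambers labelled on one side.

1. Select fields at comparable distances from the groove exits. Exclude fragmented axons by the same rule in every condition, using only the tubulin image.
2. Count puncta with fixed settings and divide by tubulin-positive area, so that denser growth does not inflate the result.
3. Check that your specificity controls show little signal.
4. Average the fields within each condition for each dissection. Compare treated and inhibitor samples as four pairs, and report the difference with its confidence interval.

A consistent excess over the cycloheximide level supports β-actin synthesis in the axons. Describe them as severed axons and state the interval between cutting and labelling, because injury can change how much they translate.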